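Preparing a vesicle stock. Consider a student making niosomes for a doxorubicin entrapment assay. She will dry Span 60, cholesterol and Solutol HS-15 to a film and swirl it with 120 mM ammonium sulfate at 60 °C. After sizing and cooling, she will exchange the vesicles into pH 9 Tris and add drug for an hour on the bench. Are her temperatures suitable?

Heat reduces entrapment when these niosomes are held at 60 °C during doxorubicin loading, probably because their gradient leaks away. Here, however, the only step at 60 °C is hydration of the film. No drug is present, and no gradient exists until the outside solution is exchanged, so neither can be lost.

Hydration also requires a temperature above the 53 °C transition of Span 60 for vesicles to form properly. The student should hydrate at 60 °C and continue as planned.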